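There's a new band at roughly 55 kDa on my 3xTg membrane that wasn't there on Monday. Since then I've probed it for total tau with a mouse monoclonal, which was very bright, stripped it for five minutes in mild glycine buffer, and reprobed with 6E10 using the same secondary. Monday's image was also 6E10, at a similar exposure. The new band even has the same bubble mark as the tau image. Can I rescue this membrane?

Yes, very probably. The new band is almost certainly leftover tau antibody. Five minutes of mild stripping often won't remove a bright signal, and because 6E10 is also a mouse monoclonal, your secondary detects both. The size fits tau, and the matching bubble mark supports carryover.

Check first by washing, reblocking, incubating with secondary alone and imaging at the same exposure. If the band is still there, strip harder. The 6E10 already bound will also light up, so the more decisive check comes after stripping.

Use 62.5 mM Tris-HCl at pH 6.8, 2% SDS and 100 mM β-mercaptoethanol for 30 minutes at 50 °C, with agitation in a sealed container, handling it in the fume hood. Rinse well with water, then wash six times for ten minutes in TBST, since residual reducing agent damages the next antibody. Reblock for an hour and repeat the secondary-only test, including a long exposure. If it's blank, reprobe with 6E10. If the band persists, strip for another 15 minutes and test again.

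Harsh stripping also removes some protein, particularly from nitrocellulose, and small Aβ species are easily lost. If you have nitrocellulose or very faint bands, try two ten-minute rounds of fresh glycine buffer at pH 2.2 first. Either way, treat the reprobed blot as qualitative and use Monday's image for quantification, provided it wasn't saturated, since it predates both the tau antibody and the stripping.

If the band won't clear, you can use directly HRP-conjugated 6E10 after stripping and confirming that substrate alone gives no signal, because that avoids the anti-mouse secondary altogether. Running a fresh gel is the better fallback if you have lysate left and need to say anything about the 55 kDa region.

Next time, probe for the weak target first and tau last, or use a rabbit tau antibody with two-color fluorescent secondaries so that you don't need to strip.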